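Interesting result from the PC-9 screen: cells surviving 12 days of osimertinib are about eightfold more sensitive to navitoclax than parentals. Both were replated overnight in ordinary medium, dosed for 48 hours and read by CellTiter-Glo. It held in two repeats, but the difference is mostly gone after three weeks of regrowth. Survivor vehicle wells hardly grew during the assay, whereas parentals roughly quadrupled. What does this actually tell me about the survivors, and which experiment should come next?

Your survivors appear to be in a reversible, slowly cycling, drug-tolerant state that may depend more on BCL-XL or BCL-2. That fits known persister biology, and the loss on regrowth argues against a stable genetic trait, although overgrowth by a subpopulation could look the same.

The eightfold figure is less secure, because you compared arrested cells with cells that doubled twice. Parentals can replace their losses during the assay while survivors cannot, and CellTiter-Glo mixes death, growth and ATP per cell. Since growth presumably recovered over those three weeks too, you can't yet separate a persister-specific vulnerability from a general effect of arrest. Osimertinib also binds covalently, so EGFR may still be inhibited after one night off drug, effectively making navitoclax a combination treatment.

I'd next run a navitoclax dose response that measures death directly and includes an arrested parental control:

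- Compare fresh survivors, regrown survivors, cycling parentals and parentals slowed by low serum or about 1 µM palbociclib for two to three days. Use both methods if possible, since either can alter apoptotic priming, and confirm arrest with EdU.
- Test survivors with and without continued osimertinib, because withdrawal can change their state. Add parentals given 24 hours of osimertinib, which raises BIM and may itself sensitise them.
- Blot phospho-EGFR and total EGFR at dosing and readout, comparing washed survivors with on-drug survivors and untreated parentals. If phosphorylation stays suppressed, retest as soon as it recovers and confirm the cells are still tolerant before claiming navitoclax works without EGFR inhibition.
- Use about eight doses from 3 nM to 10 µM at matched densities. Count live and annexin V-positive cells at dosing, 24 and 48 hours, including floaters.
- Generate some survivors directly in the assay plate to check for replating stress. Watch vehicle death too, since a flat signal can hide balanced division and death.

If survivors die at lower doses than arrested and acutely treated parentals, you have good evidence for a persister-associated dependency. If either control matches them, arrest or acute EGFR inhibition may be enough to explain it, which could still be therapeutically useful. I wouldn't rely on GR correction, as it becomes unstable when controls barely grow.

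If the effect holds, compare A-1331852 with venetoclax to separate BCL-XL from BCL-2. I'd expect BCL-XL in PC-9.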